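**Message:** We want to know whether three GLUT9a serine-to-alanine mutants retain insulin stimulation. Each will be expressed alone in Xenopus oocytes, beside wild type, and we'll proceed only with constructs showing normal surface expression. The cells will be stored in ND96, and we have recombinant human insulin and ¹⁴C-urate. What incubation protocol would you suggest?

**Reply:** Failure to reach the membrane is the usual fear with mutants, and your surface check covers it.

To detect a lost response, however, you need the host to deliver a strong one. Whenever an assay uses the cell's existing signalling equipment, the incubation fluid can determine how much room there is between responding and failing.

With the oocyte's insulin receptor, staying in ND96 leaves almost none. Its 2 mM K⁺ hides the roughly threefold stimulation of GLUT9a, probably by holding signalling down, so wild type would resemble a defective mutant.

On assay day, rinse into ND96 made with NaCl in place of all its KCl. Stay in this K⁺-free medium for 30 minutes with insulin and 60 minutes of uptake at 25°C. Using wild type, titrate from 50 nM to 1 μM and verify linear uptake. Run an ND96 set too, with untreated and water-injected groups in each buffer. Finally, tabulate absolute increments beside fold changes, because K⁺ removal may shift the constructs' baselines unequally, and a higher baseline alone can make a mutant's ratio look impaired.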